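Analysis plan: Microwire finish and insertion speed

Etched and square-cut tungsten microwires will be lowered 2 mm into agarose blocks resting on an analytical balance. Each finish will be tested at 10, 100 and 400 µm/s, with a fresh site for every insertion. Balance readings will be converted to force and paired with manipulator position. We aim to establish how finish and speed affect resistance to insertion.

The primary outcome will be post-puncture slope, reported by crack type. Pooled peak forces would conceal the mechanism: straight cracks can advance at almost constant load, whereas conical cracks with gel compression can multiply the slope by tens or more.

Every insertion will be filmed with the crack stain DiI (2 mg/mL in ethanol). Allowing for a staining delay of seconds, we will score it as straight, conical or switching, and compare true penetration with manipulator travel. We will report the frequency of each class per condition and average only within classes.

We will also divide each post-puncture slope by its pre-puncture slope. Ratios above about 0.3 will be flagged, but will not establish cones, because friction raises them too.

Each condition will therefore include bare and lubricated wires, both imaged. A force reduction with unchanged cracking will be attributed to friction. If cracking also changes, the two contributions will be reported as unresolved.

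Evidence for tungsten is preliminary and agreement among laboratories is incomplete, so the analyst must test the polyimide-derived cutoff against our videos.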